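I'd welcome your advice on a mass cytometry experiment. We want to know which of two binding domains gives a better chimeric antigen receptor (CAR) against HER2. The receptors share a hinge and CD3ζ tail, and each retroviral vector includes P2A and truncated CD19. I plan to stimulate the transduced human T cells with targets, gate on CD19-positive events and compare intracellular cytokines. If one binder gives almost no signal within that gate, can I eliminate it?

You first need evidence that those cells contain the CAR. Gating on CD19 is marker normalization done cell by cell, and it selects transduced cells whether or not they have much receptor.

One peptide-binder CAR with a CD8 hinge shows the danger. In retrovirally transduced primary human T cells, it is poorly expressed when joined to P2A-CD34, although the marker looks good and the unmarked CAR works. How far that extends to other binders or to CD19 isn't established, so examine both of yours.

Set aside five million cells from each actual CD19-linked culture, at similar marker frequencies, and from an untransduced culture. Run equal protein on a western blot with GAPDH as the loading control. Anti-CD3ζ at 0.2 µg/mL detects any CAR bearing its epitope, regardless of binder. Look above native CD3ζ, remembering that the band reports total protein and not surface display.

If the CAR bands are comparable, keep your gating plan. If one is much weaker or absent, retain that binder and retest both receptors in vectors without the marker cassette.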